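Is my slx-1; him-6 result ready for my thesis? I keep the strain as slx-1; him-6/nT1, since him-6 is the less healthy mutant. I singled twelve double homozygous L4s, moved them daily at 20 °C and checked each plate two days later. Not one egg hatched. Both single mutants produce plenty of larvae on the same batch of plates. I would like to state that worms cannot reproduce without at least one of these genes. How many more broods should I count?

Hatch rates from homozygous mothers can depend on the balancer in the stock they came from, even though they have lost it. Your genotype is a known case, as is mus-81; him-6. Expect no hatching via nT1 and something like 15–20% via hT2. Extra broods from your present strain would all have the same problem.

Make slx-1/hT2; him-6 with GFP-marked hT2. Outcross the mutations at least four times first, and freeze the stock promptly, because him-6 destabilizes the genome. Take non-green L4s from green mothers and divide their hatched eggs by their total eggs. Stick to that first generation, as later ones vary.

Then multiply your single-mutant viabilities. Typical values of about 0.8 and 0.4 predict roughly a third surviving, so 15–20% still shows a synthetic interaction.

The discrepancy has no established cause, side-by-side evidence is limited, and background has not been ruled out. Check it yourself by keeping a genotyped, unbalanced line going for several generations and trying another allele. Your thesis should give both results with their balancers, favoring whichever those checks support. Some zeros do hold up, such as that of slx-4; him-6.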